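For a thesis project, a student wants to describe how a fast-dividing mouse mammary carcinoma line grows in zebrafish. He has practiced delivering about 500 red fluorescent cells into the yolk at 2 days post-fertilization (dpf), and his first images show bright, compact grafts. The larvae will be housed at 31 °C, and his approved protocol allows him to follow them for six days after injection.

**1. What is the usual approach, and where does it fail?**

The usual approach converts first and last yolk measurements into one growth rate. This can conceal expansion followed by loss, and it treats behavior in yolk as typical of the cells. Lines that flourish elsewhere may grow, remain unchanged, or steadily disappear there.

B16 melanoma illustrates the timing problem. Expect it to reach somewhat under twice its initial burden by day 3, or about two and a half times for tumor-repopulating cells, before falling steeply at 5 to 6 dpf. Reports from different labs are mixed, so he must establish his own line's curve.

**2. What should he measure and report?**

Above all, he should pilot both yolk and another site, such as the perivitelline space, with identical cells and temperature, and take images every day through day 6.

Burden is B = projected tumor area × mean fluorescence intensity, totaled over primary and secondary sites. After confirming proportionality with known injected cell numbers, he plots 100 × B(t)/B(0), labeling both dpf and days after injection.

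A pilot peak sets the peak day for the main analysis. Net growth is then B(peak)/B(0), and persistence is B(final)/B(peak). A curve without a peak needs only B(final)/B(0).

Distant foci get their own count, since dissemination can continue during a decline. To assess vessel exit before much division occurs, he injects the pericardial cavity and divides extravasated area by total tumor area in the tail at 12 hours.

**3. How should he investigate a decline?**

He should find a tolerated dexamethasone dose during the pilot and test it against vehicle. A continuing decline calls for checks of drug effectiveness, larval health, and reporter loss. Protection, as expected with B16, supports rejection by the host. It does not establish which cells act or demonstrate T-cell involvement, because dexamethasone has wide-ranging effects and functional adaptive immunity is still weeks away.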